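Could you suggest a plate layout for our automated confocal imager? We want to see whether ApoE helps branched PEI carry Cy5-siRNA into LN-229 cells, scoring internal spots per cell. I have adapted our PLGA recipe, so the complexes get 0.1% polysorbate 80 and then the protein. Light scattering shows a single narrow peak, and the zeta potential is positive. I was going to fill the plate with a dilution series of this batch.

Remake the batch first. Polysorbate anchors ApoE on solid particles, but it can abolish polyplex uptake while size and charge look normal and more protein binds. Your dilution series could be blank throughout.

Incubate fresh complexes directly with 12.5 µg/mL ApoE for an hour at room temperature. Plate them beside volume-matched uncoated complexes and free siRNA, counting only internal spots. Expect a slight gain with PEI; a hydrophobic polymer may gain more. The evidence is narrow, so include complexes given polysorbate alone to check its effect in your cells.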